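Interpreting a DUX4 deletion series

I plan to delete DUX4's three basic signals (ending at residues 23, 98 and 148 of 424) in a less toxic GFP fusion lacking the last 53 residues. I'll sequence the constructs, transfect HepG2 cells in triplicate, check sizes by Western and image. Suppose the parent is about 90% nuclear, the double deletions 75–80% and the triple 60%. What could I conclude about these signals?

A wrong conclusion could arise if the C-terminal truncation itself impaired import, which sequencing and Western blots would not reveal. However, every construct shares that truncation, and the parent is about 90% nuclear. It therefore cannot by itself explain the further fall to 60%. The missing tail could provide an additional route in full-length DUX4, but the comparison within this series would still hold.

Another unseen step is retention after entry. The basic motifs lie within the homeodomains, so a correctly sized deletion protein might bind DNA less well and be less nuclear for that reason. Some contribution is plausible, but it would alter the mechanism assigned to the motifs without removing their role in localization.

Finally, the residual 60% could be overinterpreted. The fusion is roughly 65–70 kDa, large enough to slow passive entry but not to exclude it over many hours. Diffusion with retention could therefore contribute, so the remainder would not by itself prove a fourth import signal.

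The data would support the conclusion that the three signals contribute to nuclear accumulation in a partly redundant way. Any one alone sustains more localization than none, at 75–80% against 60%, but none alone restores the parent's 90%. They are also not strictly required, since substantial nuclear localization survives the loss of all three. Comparing the triple mutant with GFP alone and a similarly sized untargeted fusion would show how much of that remainder is true enrichment, and whether mapping another determinant is worthwhile.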